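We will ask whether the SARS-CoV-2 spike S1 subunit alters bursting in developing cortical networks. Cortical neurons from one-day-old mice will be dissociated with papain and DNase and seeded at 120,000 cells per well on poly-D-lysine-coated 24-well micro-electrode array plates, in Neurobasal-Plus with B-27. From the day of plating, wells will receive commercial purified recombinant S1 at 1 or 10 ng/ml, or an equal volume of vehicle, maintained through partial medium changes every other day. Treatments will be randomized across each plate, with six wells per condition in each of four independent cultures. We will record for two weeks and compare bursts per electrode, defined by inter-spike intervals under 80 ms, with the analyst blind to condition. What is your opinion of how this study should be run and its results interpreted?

Let's start with what enters the well besides S1. Recombinant protein can carry endotoxin, and postnatal cultures contain glia that respond to it. At a typical specification of under 1 EU/µg, though, our top dose delivers under 0.01 EU/ml, roughly a picogram per millilitre. That is unlikely to reshape bursting, so we check the lot certificate and match the vehicle to the formulation.

Next, we ask what a burst count responds to. With a fixed 80 ms threshold, faster firing produces more bursts even without a change in pattern. And because exposure starts at plating, poorer attachment or survival could lower the count. Severe cell loss seems unlikely at roughly 13 to 130 pM S1, and we can separate these explanations by reporting firing rate, active electrodes, the fraction of spikes in bursts and endpoint cell density.

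So we can run this essentially as designed. We fix the minimum spikes per burst beforehand, record at a consistent interval after feeding, and keep silent electrodes in the accounting. We expect most of the information in the second week, when bursting emerges, and compare well averages within each of the four cultures. A consistent difference, especially one graded by dose, would show that chronic S1 exposure alters the development of bursting in these cultures, with S1 immunodepletion a useful follow-up for specificity. It would not establish direct action on neurons or what happens during infection, and a null result would apply only to these doses and ages.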